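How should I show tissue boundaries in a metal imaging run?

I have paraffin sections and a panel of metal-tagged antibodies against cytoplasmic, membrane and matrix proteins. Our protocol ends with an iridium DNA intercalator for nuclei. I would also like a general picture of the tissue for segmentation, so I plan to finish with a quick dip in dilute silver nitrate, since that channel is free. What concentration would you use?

Best answer: Use none. Applied after the intercalator, silver nitrate can precipitate flakes containing both silver and iridium, even at 10 µM. These can pass for nuclei, and they stay in your iridium image even if you delete the silver channel.

Your antibodies can supply the boundaries. Choose well-stained markers that together cover the tissue, and scale each as (intensity − low)/(high − low), using its 0.5th and 99.5th percentiles as low and high. Clip to between zero and one, average them, and segment using that composite alongside iridium.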